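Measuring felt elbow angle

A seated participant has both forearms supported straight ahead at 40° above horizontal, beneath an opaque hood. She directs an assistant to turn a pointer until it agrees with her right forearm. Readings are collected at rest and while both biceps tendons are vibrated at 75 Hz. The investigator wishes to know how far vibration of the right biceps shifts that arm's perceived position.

The telling detail is that the left forearm is both vibrated and parallel to the right. Although it plays no part in pointing, it reduces the extension illusion by about 2–3°, roughly a fifth. The brain probably compares spindle signals from aligned arms.

To minimise this influence, rotate the left forearm outward about 90°, preserving its elevation. To measure it, cross the two postures with left vibration on or off, always vibrating the right, in at least three randomised repeats.

Precede each baseline with a three-second contraction of both arms' flexors at 30–50% effort. Take the second reading during vibration, after 30 seconds at about 1 mm, and allow baselines to recover between trials. The illusion is the baseline minus this reading. Subtract the two-arm illusion from the one-arm illusion, and test within participants whether this reduction is greater with parallel forearms. Confirm also that the left arm's own illusion survives rotation.

The expected size is provisional, and how closely the arms must align is unknown, so intermediate postures need their own check.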